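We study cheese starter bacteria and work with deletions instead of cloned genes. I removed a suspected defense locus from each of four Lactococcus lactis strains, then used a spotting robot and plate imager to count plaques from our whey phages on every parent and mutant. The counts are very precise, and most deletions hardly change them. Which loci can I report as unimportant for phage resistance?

Most people would set a cutoff on the parent-to-mutant plaque ratio and dismiss loci near one. Yet a locus can lower the progeny per infection while leaving plaque numbers intact, and robotic precision cannot correct that. Measure phage multiplication in liquid across your panel before dismissing any.

Match each parent and its deletion mutant in exponential phase, checking that their growth rates agree. Give both 0.001 to 0.01 phage per cell, and add that dose to sterile medium for the input. Incubate under your normal conditions, choosing the endpoint from a time course. Phage on the mutant should have increased at least a hundredfold without leveling off. Filter the samples and have the robot titer them all on the same permissive host lacking the defense.

With R as final titer over input, protection is log10(mutant R / parent R). Report its mean and uncertainty from at least three independent cultures.

Evidence that liquid exposes stronger defense comes from one enteric abortive-infection family and may not extend to lactococci. Present both readouts, and say "no defense detected" only where both are negative.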